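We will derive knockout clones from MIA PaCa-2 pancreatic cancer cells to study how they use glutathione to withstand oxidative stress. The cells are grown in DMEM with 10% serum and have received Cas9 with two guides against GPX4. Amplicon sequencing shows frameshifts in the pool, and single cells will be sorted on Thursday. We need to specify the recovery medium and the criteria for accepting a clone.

The medium depends on which gene is lost. When GCLC is deleted, pancreatic cancer cells cannot make glutathione and die largely by apoptosis. Ferroptosis protection then falls short, glutathione ethyl ester is an unreliable replacement, and cloning calls for fresh 3 mM reduced glutathione with 100 µM β-mercaptoethanol.

Our guides target GPX4, leaving glutathione synthesis intact. These cells lack the enzyme that removes lipid peroxides and are expected to die by ferroptosis, so the usual protection is appropriate.

We will sort into medium containing 10 µM vitamin E and keep it present throughout expansion. Clones will be accepted when sequencing shows disruption of every allele and immunoblotting shows no GPX4.

Reports on cell death in this pathway are mixed, so we will check the expectation in our own clones. We will withdraw vitamin E and follow viability and BODIPY C11 oxidation alongside supplemented cultures. Rising lipid peroxidation and death, both prevented by vitamin E, will confirm the choice of medium.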